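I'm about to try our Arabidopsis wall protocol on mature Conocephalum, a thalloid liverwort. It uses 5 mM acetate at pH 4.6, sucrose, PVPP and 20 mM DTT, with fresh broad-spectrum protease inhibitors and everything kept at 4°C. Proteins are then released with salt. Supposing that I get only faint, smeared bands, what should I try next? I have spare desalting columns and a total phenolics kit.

Most people would blame proteases, but cold handling and fresh inhibitors put those low on my list.

What catches my eye is a protective recipe being moved to a new tissue under conditions that handicap it. A safeguard can look adequate for years simply because the original material never challenged it. Faced with faster chemistry, it lets damage through from the moment the cells open.

DTT may be such a safeguard, since very little of it is reactive in acid. Arabidopsis extracts cleanly regardless, whereas mature Marchantia, a relative of your plant, browns badly, probably owing to wall phenolics and the enzymes that oxidize them. The products can attach to proteins, so you might mistake a damaged extract for a protein-poor wall. I only suspect this in Conocephalum, and your kit won't decide it, because Marchantia has much the same total phenolics as trouble-free Brachypodium leaves.

Go back to fresh thalli, since gel filtration fails to remove the color from Marchantia extracts. Divide them into two equal lots, and keep one on your present recipe. For the other, supplement the DTT and PVPP with 10 mM TCEP, a reductant that still acts at low pH, and correct the buffer to pH 4.6 before any tissue is broken. Run the extracts side by side. If oxidation is responsible and TCEP controls it, that lot should be paler, with distinct bands. Adopt it if the improvement repeats.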